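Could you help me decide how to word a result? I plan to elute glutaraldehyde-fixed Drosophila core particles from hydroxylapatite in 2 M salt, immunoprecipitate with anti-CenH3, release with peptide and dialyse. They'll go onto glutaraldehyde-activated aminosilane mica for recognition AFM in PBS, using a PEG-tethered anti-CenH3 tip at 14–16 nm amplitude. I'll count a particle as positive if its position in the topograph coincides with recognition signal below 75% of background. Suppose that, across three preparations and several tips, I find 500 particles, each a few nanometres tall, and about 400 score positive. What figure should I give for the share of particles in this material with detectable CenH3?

My first worry is that an antibody-bearing tip might stick to any chromatin particle standing above the mica. Recognition imaging, though, registers a bond that lasts long enough to stretch the PEG tether and clip the upswing, and brief, weak contacts in PBS rarely do that. Particles a few nanometres tall are also modest obstacles at 14–16 nm amplitude, so with properly tuned feedback I wouldn't expect height alone to cross the threshold routinely. To change the picture, false signals would have to account for scores or hundreds of positives across several tips and three preparations. That seems unlikely, particularly in material already selected for CenH3. Adding the epitope peptide during imaging and watching the spots disappear would document specificity.

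Next I wonder about missed particles. Glutaraldehyde can modify epitopes, but these particles were fixed before immunoprecipitation, so their epitopes evidently survived well enough for capture. Some could still end up facing the mica or become tied to it, and peptide remaining after dialysis could occupy the tip. Severe masking or blocking is hard to square with four in five particles responding. Milder effects could explain some of the remaining fifth, so I wouldn't call those particles CenH3-free, but this doesn't alter a figure defined as detectable CenH3.

I would therefore report about 80%, worded like this: "Approximately 80% of particles in the anti-CenH3 immunoprecipitate (about 400 of 500, from three preparations) showed detectable CenH3 by recognition AFM, defined as a coincident recognition signal below 75% of background." I'd give the values for each preparation alongside it and make clear that the figure describes the immunopurified material, whose true CenH3-containing share may be somewhat higher.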